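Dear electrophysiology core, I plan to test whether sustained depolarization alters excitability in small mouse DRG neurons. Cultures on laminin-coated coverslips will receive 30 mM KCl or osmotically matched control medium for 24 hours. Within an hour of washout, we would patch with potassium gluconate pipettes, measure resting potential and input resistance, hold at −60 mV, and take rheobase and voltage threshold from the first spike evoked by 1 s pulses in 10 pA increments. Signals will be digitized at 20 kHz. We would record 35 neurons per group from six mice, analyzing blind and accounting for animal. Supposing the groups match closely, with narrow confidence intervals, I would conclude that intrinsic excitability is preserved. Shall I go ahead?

Any change induced by KCl first has to survive until you record it. Some rapid channel modulation could reverse after washout, but changes in channel expression built up over 24 hours are likely to outlast an hour, so your window is reasonable. Whole-cell dialysis should matter little for measurements made soon after break-in. Holding at −60 mV could conceal a shift in resting potential, but you measure that beforehand, and the matched medium covers osmotic effects.

The recording itself should capture what you need. Sampling at 20 kHz is adequate for threshold in these relatively broad spikes. Steps of 10 pA are coarse for the most sensitive cells, but are unlikely to hide a substantial shift across the group.

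The important loss comes when each cell's response is reduced to its first spike. Rheobase and voltage threshold describe how easily firing starts, and say little about whether it continues. Later spikes depend on cumulative sodium channel inactivation, recovery between spikes and slowly recruited potassium currents. Sustained depolarization could alter these while leaving the first spike almost untouched. A control neuron might fire a train at twice rheobase while a treated neuron fires once and stops, yet all four of your measurements could match. Since small DRG neurons signal stimulus intensity through repetitive firing, that would be a major change in excitability, and narrow confidence intervals on threshold would not exclude it.

I would go ahead with one addition: continue the 1 s pulses above threshold in every cell, to roughly three or four times rheobase, and compare spike counts against injected current, including the proportion of cells that fire repeatedly. Conclude that excitability is preserved only if those also match. I cannot predict whether they will, but I am confident that the present design risks a misleading negative.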